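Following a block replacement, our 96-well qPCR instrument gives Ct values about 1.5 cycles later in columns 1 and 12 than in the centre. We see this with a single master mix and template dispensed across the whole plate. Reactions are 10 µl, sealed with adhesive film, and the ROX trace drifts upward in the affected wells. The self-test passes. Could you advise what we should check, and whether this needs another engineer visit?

This is most likely evaporation from the edge wells, since ROX rises as the reaction concentrates. Given the timing, I suspect poor heated lid contact, which a self-test can miss.

Check these in order:

1. Look for reduced volume, condensation or lifted film in columns 1 and 12 after a run. Spin the plate and compare liquid levels with the centre.
2. Confirm that the plates and any tray or adapter match the new block, particularly 0.1 ml versus 0.2 ml formats. Check the block setting and lid temperature, usually about 105°C.
3. Repeat the uniform plate with fresh film, pressed firmly around the perimeter with an applicator. Use a compression pad only if your model calls for one. Alternate rows of 10 and 20 µl, because evaporation affects small volumes more.
4. Confirm that the background, uniformity and other required calibrations were redone after replacement.

Also reanalyse your existing run with ROX normalisation off. If the gap shrinks, the rising reference is contributing to the delay.

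If resealing cures it, you don't need a visit. If well-sealed edges still lose volume, ask for lid pressure and alignment checks. If volumes hold but Cts remain late, request block temperature verification. Send the plate maps and ROX traces, and ask for this under the original repair.

Meanwhile, use 20 µl reactions and avoid the outer columns.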